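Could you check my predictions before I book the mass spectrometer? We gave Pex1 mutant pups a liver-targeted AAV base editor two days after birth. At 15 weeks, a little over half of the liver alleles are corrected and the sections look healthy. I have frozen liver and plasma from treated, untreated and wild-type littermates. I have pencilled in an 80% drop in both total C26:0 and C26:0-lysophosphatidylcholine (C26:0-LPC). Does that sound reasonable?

Change your C26:0-LPC prediction to roughly zero reduction, in liver as well as plasma. Expect total C26:0 to approach wild type in liver and fall mildly in plasma. The total assay sums chains released by hydrolysis, so it can hide an unchanged minor species. LPC has its own synthesis, remodeling and clearance, and uncorrected tissues may supply it. Run both assays on the same animals. If total hepatic C26:0 recovers alongside your histology, high LPC does not mean correction failed. This expectation rests on one mouse model, so check it against your littermate controls.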